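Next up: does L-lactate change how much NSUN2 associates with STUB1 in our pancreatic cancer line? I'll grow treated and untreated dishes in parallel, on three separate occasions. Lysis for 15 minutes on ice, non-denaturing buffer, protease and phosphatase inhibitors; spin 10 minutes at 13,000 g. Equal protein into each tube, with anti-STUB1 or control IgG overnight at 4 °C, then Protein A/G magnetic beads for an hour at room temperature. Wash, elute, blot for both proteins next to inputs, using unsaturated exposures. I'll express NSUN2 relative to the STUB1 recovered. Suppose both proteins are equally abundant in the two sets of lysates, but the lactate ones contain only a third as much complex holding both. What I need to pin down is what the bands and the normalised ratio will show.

I'm starting from what co-immunoprecipitation relies on: soluble complexes that survive handling, and an antibody that captures its target comparably in both samples. An E3 ligase and its substrate can be an awkward pair, because contact may be brief and followed by degradation. NSUN2 is also largely nuclear, so gentle extraction could leave some behind. Here, though, the equal protein abundance and threefold difference in complex are already properties of the lysates, so extraction can't undo the comparison.

Could the overnight incubation and warm bead step erase it? Losing the same fraction of complex from both tubes would weaken the bands and preserve the ratio. To lose the difference, I'd need extensive reassociation after whatever lactate changed had been reversed, or much faster loss from the control. That is possible, but nothing given points to it, and cold, dilute lysate slows enzymatic reversal. I'd expect some signal loss with the contrast retained.

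I also wonder whether a third protein bridges the two, since STUB1 binds Hsp70 and Hsp90, which carry many clients. That is quite plausible, but a bridged complex still holds both proteins and still comes down with STUB1. It would stop me claiming direct binding, while leaving this measurement of association intact.

I therefore expect matching input bands for both proteins, similar STUB1 bands at about 35 kDa in the two immunoprecipitates, and an NSUN2 band at roughly 90 to 100 kDa that is about a third as strong after lactate. The control IgG lanes should contain little or none of either protein, although antibody chains may show near 25 and 50 kDa. After background subtraction, with untreated NSUN2/STUB1 set to 1, the lactate ratio should be about 0.33. I'd report that as roughly two thirds less NSUN2 associated with STUB1.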